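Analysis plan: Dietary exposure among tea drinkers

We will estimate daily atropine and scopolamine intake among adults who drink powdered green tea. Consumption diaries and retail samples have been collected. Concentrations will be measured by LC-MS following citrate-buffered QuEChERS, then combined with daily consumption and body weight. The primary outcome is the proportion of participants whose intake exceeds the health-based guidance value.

Dry foods are customarily hydrated before extraction, but here that can markedly reduce the signal and leave intake estimates dominated by nondetects. At pH 5 to 5.5, both analytes are over 99% ionized and probably remain largely in the discarded water.

We will therefore add labeled standards to 2.5 g of powder, followed by 20 mL of acetonitrile and no water. After one minute of vortexing and 30 minutes of shaking, we will add about 1.6 g of citrate QuEChERS salts, mix, centrifuge, clean up and concentrate.

Because this choice rests on sparse evidence, we will first test dry and hydrated preparations at equal acetonitrile volumes. Each will include blank tea spiked before extraction (A), blank extract spiked afterward (B), and an equivalent solvent standard (C). Using raw areas, A/B gives absolute recovery, and B/C below one indicates suppression. Hydration will be adopted only if these results favor it.

Spikes may extract more easily than alkaloids within weed fragments. Before calculating intakes, we will check naturally contaminated material against an acidified aqueous methanol extraction.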